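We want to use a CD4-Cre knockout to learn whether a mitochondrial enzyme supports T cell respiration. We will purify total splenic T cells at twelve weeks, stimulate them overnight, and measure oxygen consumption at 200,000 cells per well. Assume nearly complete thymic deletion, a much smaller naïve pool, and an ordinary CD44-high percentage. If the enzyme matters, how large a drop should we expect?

You will be measuring cells that have had to survive for weeks between modification and harvest. When the modification is costly, that interval enriches for any cells that avoided it. The more the gene matters, the less the survivors may resemble the population you originally made.

Here the small naïve pool hints at such a cost. It also leaves room for the rare cells that Cre missed to divide and become CD44-high. They would enter your wells with the enzyme intact and pull respiration toward control values. Expect a drop that may be much smaller than the true defect, perhaps none at all, which could make an essential enzyme look dispensable. Its size can't be predicted from thymic deletion.

When naïve cells are lost and CD44-high cells remain, suspect first that undeleted cells have refilled that compartment. This can happen in CD4 and CD8 cells by twelve weeks, even at ordinary frequencies. Before the assay, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage, and test their DNA for floxed and deleted alleles. Measure respiration in a subset with confirmed deletion, against the same subset from controls. Report any undeleted population as evidence that mutants persist or compete poorly, and don't describe it as memory cells that manage without the enzyme.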